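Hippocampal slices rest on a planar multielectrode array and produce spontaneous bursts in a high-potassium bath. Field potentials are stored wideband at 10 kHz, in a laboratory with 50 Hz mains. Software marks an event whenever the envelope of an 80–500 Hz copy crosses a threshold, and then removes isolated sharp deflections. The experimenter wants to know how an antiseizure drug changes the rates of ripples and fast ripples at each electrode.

Model a burst as a sinusoid of frequency f₀ under a Gaussian envelope:

x(t) = A exp(−t²/(2σ²)) cos(2πf₀t).

Its amplitude spectrum is approximately a Gaussian centered on f₀, with standard deviation 1/(2πσ). For σ = 20 ms, that is about 8 Hz. A 72 Hz burst thus retains about 60% of its peak spectral amplitude at 80 Hz. With A large enough, it triggers detection through any steepness of filter, and it passes as a true oscillation.

Filtering multiplies this spectrum by the filter response, removing the summit and leaving a maximum near the band edge. Restricting the search to 80 Hz and above does the same. A drug that merely slowed ripples into gamma could then have its effect hidden. The procedure follows from this.

1. Because only the unfiltered signal retains the summit, extract one second of it around each event.
2. Because the burst is brief, measure locally. Use a Stockwell transform, with a Gaussian window of standard deviation 1/f seconds, and read power at the maximum of the filtered trace's Hilbert envelope.
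3. Because f₀ may lie outside the band, search 60–500 Hz, and inspect higher frequencies for sharp artifacts.
4. Because slow activity also has tails, demand separation. Let P be peak power, T the minimum between 40 Hz and the peak, and L the nearest local maximum below that trough. Require T < 0.8P and P > 0.5L across the envelope's half-maximum width. These constants are empirical and thinly tested, so calibrate them on visually reviewed slice events.
5. Count gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz) separately for each electrode and condition, noting second peaks.

The same argument applies to the new floor. If estimates accumulate at 60 Hz, lower the peak and trough floors where line noise permits. Verify borderline values against the reciprocal of the raw cycle period.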